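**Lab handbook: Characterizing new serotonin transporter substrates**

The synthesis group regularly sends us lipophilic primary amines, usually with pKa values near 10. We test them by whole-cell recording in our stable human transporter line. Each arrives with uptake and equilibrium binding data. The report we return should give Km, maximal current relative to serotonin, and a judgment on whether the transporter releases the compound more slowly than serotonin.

Most people would first record at pH 7.4 and wash with buffer. However, the neutral amine enters the cell, inhibits from within and later leaks out to rebind, shrinking maxima and stretching decays.

1. **Start at pH 5.5, including serotonin references.** The neutral fraction, 1/(1 + 10^(pKa − pH)), drops about 80-fold, versus eightfold at pH 6.5. The bath contains (mM) 140 NaCl, 3 KCl, 2.5 CaCl₂, 2 MgCl₂, 20 glucose and 10 MES.

2. **Keep the pipette at pH 7.2.** Use (mM) 133 potassium gluconate, 5.9 NaCl, 1 CaCl₂, 0.7 MgCl₂, 10 EGTA and 10 HEPES. This supports forward cycling but does not prevent accumulation.

3. **Confirm acid tolerance.** Serotonin's Km should rise only modestly, staying near 1 µM.

4. **Measure amplitudes.** Give 5-second applications at −60 mV, normalize to 10 µM serotonin in the same cell, and fit I = Imax·C/(Km + C). A downturn suggests continued accumulation.

5. **Measure decay in blocker.** This is essential, because rebinding can persist at pH 5.5. From five to ten times Km, switch directly into 100 µM cocaine at pH 5.5 within 100 ms, trapping transporters as they return outward. Handle serotonin identically and fit single exponentials.

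6. **Compare rates.** Blocker can remove the whole difference, indicating rebinding. Serotonin's roughly 3 s⁻¹ reflects potassium-dependent return, so a match resolves neither off-rate. Only persistent slowness supports slow release or a slow conformational step.

7. **Repeat with tenfold more substrate.** Slowing by a quarter or so probably reflects residual permeation.

8. **Report ionic conditions.** Peak recovery with high internal sodium and no potassium measures dissociation in exchange mode. Neither that nor tight binding validates a slow washout.

This procedure rests on a few related amines, and other labs report mixed outcomes. Check each new series by running buffer and blocker washes side by side.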